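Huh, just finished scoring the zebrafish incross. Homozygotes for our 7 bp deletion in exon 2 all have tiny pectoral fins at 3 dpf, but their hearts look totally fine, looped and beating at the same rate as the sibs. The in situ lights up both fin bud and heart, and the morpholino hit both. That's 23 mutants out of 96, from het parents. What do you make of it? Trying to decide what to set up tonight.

My best bet is that the fin phenotype is real and the heart is protected by compensation. Your 23 of 96 fits a recessive ratio, and an early frameshift can trigger mRNA decay that upregulates related genes, which a morpholino generally doesn't do.

- If it's compensation, mutants should have less transcript and more of a paralog. A promoter or whole-gene deletion should expose the heart defect.
- The morphant heart could well be off-target, since edema and poor looping are common artifacts and expression doesn't prove requirement. In that case, trust the mutant.
- Maternal transcript could cover early heart development, particularly if your morpholino blocks translation. Testing that takes maternal-zygotic mutants.
- Exon skipping or a downstream start could leave enough protein for the heart. Sequence mutant cDNA, and target an essential domain if needed.

Tonight, set up the het incross with dividers. Tomorrow, inject about 100 one-cell embryos each with control morpholino and your lowest effective dose, keeping some uninjected. Score hearts blind at 2 and 3 dpf, then genotype. Mutants that resist the morpholino while their sibs are affected point to compensation. Equally affected mutants suggest toxicity, provided there's no maternal or residual product.

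Save uninjected embryos for qPCR, including some at the two-cell stage to check for maternal transcript, and follow today's mutants to 5 dpf for late edema.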